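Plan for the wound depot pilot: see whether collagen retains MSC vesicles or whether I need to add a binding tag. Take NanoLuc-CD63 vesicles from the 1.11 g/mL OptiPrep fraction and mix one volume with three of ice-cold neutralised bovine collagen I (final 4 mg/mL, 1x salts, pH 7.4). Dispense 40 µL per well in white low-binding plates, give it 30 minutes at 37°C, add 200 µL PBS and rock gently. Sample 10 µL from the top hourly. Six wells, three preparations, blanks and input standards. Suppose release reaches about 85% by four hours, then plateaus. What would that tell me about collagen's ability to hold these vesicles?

My first instinct would be that collagen holds nothing, since 200 µL out of 240 is 83%, just what free equilibration gives. But could vesicles get out that quickly? In a 96-well plate, 40 µL makes a layer about 1.2 mm deep. A 100 nm vesicle diffuses at roughly 6 µm² per second in warm water, which would release only about a quarter to a third of the load in four hours, even with no hindrance from collagen. A plateau should take days. Rocking stirs the overlay but drives little flow through an intact gel.

Sampling can't bridge that difference, as each withdrawal is only 5% of the overlay and I have input standards. Free NanoLuc is small enough to escape on this timescale, though the density gradient should have removed most of it. For soluble reporter to carry nearly all the signal, I'd need heavy carryover or cleavage in all three preparations, which seems the less likely explanation.

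That leaves my assumption that there is a gel. Bovine collagen can set slowly, especially if pepsin-extracted, and my 30 minutes includes warming from ice. I'm also carrying in around 5% iodixanol, whose effect on setting I haven't established. A weak gel on low-binding plastic could lift and break up under PBS and rocking, and I'd hardly see it in a white well. Simple detachment would only about double the early release, but dispersal would give both the speed and the fully mixed plateau.

So I'd read 85% at four hours as a probable assay failure that says nothing yet about needing a tag. I'm quite sure it is too fast for vesicles diffusing from an intact layer, and less sure that gel breakup is the cause. Before the pilot, I'll rock the exact mixture in clear low-binding wells and confirm that a coherent gel survives four hours. If it does and release is still that fast, I'll use size exclusion to see whether the light travels with vesicles.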